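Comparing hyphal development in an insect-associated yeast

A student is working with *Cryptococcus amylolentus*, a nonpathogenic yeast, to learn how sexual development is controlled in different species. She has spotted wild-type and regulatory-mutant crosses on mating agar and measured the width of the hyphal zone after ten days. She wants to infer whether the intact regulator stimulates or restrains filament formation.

A hyphal zone arises as cells at a crowded margin initiate filaments that then extend outward. Roughly, its width equals average extension rate multiplied by time spent extending, while its density depends on how many filaments were initiated.

An earlier start therefore need not yield a larger zone if the response also ends earlier. In *C. neoformans*, repressor loss can give filaments by about 8 hours and yet a weaker final fringe, although the cause is unproven. One late width cannot fix the sign.

It follows that onset must be observed directly, beginning when wild type has almost no filaments. Initiation must also be countable, which requires diluting equal-partner mixtures to matched densities and spreading them over thin agar on slides. Finally, counts must allow for the cells present:

Filament index = interior filaments ÷ interior cells.

Compare similarly sparse fields over time. Earlier onset with a higher mutant index implies a restraining gene, whereas later onset with a lower index supports stimulation.

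Laboratories disagree on this pattern, and it may not transfer between species. The student should establish her own wild-type timing and verify that overexpression shifts the index oppositely.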